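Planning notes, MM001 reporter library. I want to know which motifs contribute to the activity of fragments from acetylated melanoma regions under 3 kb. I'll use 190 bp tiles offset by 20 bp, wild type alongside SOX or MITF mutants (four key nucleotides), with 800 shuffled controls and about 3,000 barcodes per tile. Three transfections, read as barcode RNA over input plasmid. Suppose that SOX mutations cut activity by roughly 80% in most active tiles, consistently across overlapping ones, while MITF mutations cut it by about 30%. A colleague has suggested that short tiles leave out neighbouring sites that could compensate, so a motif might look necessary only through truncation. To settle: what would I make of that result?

A 190 bp tile does omit distant sites, so the colleague's mechanism is possible. However, tiles offset by 20 bp place each motif in about nine different windows, together covering roughly 350 bp. If a nearby site could compensate, the SOX effect should weaken in the windows that include it. A consistent 80% loss argues against that. More distant sites could buffer the loss in a whole region, but they would not undo the finding that the motif drives the fragment's activity, which is the question being asked.

The mutations also do more than remove a site, since four changed bases can create a new motif or damage an overlapping one. That could explain an occasional tile. To explain the overall pattern, the same accident would have to recur across many unrelated flanking sequences, which is unlikely.

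The remaining materials and handling have little opportunity to favour wild type. Barcodes can alter RNA stability, but about 3,000 per tile average this out. Transfection reagent and plasmid DNA can stress cells, but both versions share the same cells and backbone, and input normalisation accounts for their abundance. Plasmid carried into the RNA preparation, or PCR template switching between near-identical tiles, would mainly pull mutant and wild-type values together. These effects could modestly understate the losses, but would not plausibly create an 80% drop or reverse the ranking.

The result would therefore support the direct reading: SOX motifs are major contributors to most active fragments in MM001, and MITF motifs make a smaller contribution. The comparison is best made in tiles containing both motifs, with the shuffled controls defining background. The percentages need not add to 100, because factors can cooperate. Necessity at the native chromosomal locus is a separate claim, but truncation is no reason to discount this result or change the design.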